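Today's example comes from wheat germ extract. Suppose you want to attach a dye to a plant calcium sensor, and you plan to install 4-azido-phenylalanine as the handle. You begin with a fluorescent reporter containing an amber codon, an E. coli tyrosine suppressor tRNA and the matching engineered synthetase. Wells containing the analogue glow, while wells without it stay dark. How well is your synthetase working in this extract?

A quick answer would award all that light to the synthetase, when it may have earned none. The dark wells tell you that natural amino acids support little readthrough. They cannot tell you which enzyme loads the analogue. In another plant extract, tobacco BY-2, this tRNA and this analogue yield reporter with no engineered enzyme at all, apparently through the plant's own synthetases. That interpretation rests on sparse fluorescence evidence, and it may not hold for wheat. You find out by leaving out the enzyme and nothing else.

So prepare five reactions, each in replicate. You need the full mixture, a mixture without synthetase, a mixture without analogue, a blank without template, and a reference reporter with no amber codon. The BY-2 starting values are 5 mM analogue, 1–5 µM synthetase and 25–75 nM PCR-generated tRNA template, which you may have to adjust for wheat. Use purified enzyme, since lysate that is still making it can cost you nearly all your yield, probably by competing for expression machinery.

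Now subtract the blank throughout. Call the full mixture C, the enzyme omission H and the reference R. Total suppression is C/R, and the extract manages H/R unaided. What you gained by adding enzyme is (C − H)/R. Please don't call that a rate, or your enzyme's share of the product, because both routes draw on the same tRNA and ribosomes.

Here is the decision to remember. Your enzyme gets credit only when C repeatedly beats H. A tie could mean it is dead or merely hidden. If both sit near R, cut back the analogue or tRNA and titrate enzyme upward from zero. If H is at background, your original comparison was adequate.

Finally, try a second substrate your enzyme accepts, such as O-propargyl-tyrosine, with its own omissions. Confirm incorporation by click labeling or mass spectrometry, remembering that neither identifies the charging enzyme. Whenever the extract, tRNA or analogue changes, run the controls again.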